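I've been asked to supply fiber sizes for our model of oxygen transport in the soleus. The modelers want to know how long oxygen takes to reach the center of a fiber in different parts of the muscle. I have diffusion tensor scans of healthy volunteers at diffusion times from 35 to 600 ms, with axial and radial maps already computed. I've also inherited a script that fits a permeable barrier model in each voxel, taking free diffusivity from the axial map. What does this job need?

I should calibrate free diffusivity, D0, from the radial data before handing over any sizes. Axial diffusivity probably overstates it, which shrinks the fitted fibers. Oxygen's travel time scales with diameter squared, so diameters a quarter too small would nearly halve the answer.

First I'll average each volunteer's radial curve over the soleus and fit D0, membrane time scale τ and membrane density ζ freely. Dividing that D0 by mean axial diffusivity above 50 ms should give about 0.9. Each person's fixed D0 then becomes the cohort ratio times their own axial mean.

Next I'll bound τ around the regional estimates, probably at 350–750 ms, with ζ at 0.1–3. Each voxel gets the median best match from 100 random dictionaries of 1,000 curves, with independent noise matching ours. Diameter is 2√(D0·τ)/ζ.

Believable sizes won't reassure me, because random parameters give those too. The ratio lacks histological confirmation, so I'll also send refits at D0 ±10% and the regional free fits. I'll withhold permeability, which would mostly echo D0 and my bounds.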